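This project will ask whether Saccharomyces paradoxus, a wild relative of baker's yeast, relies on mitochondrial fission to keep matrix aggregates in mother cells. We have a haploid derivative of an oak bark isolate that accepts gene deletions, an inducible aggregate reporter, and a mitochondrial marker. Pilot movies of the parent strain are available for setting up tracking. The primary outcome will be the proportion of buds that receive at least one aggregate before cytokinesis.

The natural first choice is to compare the parent with dnm1Δ. We will use that mutant only as a morphology control. In baker's yeast, its unopposed fusion creates nets that concentrate aggregates, which can cancel or invert the defect we seek. Adjusting for inherited mitochondrial volume would leave that bias in place, because aggregates are distributed unevenly.

**Comparisons.** Our primary contrast will be the parent against dnm1Δ fzo1Δ, which should lack fission yet stay tubular. We predict delayed clustering and more positive buds. A secondary contrast with dnm1Δ mgm1Δ will probe residual clustering through the matrix, which is thought to be discontinuous in that mutant. We predict minimal clustering and the highest inheritance there.

**Construction.** We will delete DNM1 first to prevent fragmentation and mitochondrial DNA loss, and integrate the reporter last. Existing evidence covers one protein in one baker's yeast background, so we will verify each mutant's shape and lack of fission at ten-second intervals.

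**Measurements.** After about 90 minutes of induction, we will follow cells for at least 90 further minutes. We will log aggregate counts, mean distance to their centroid, and occupancy of nets or tubules. Inheritance will be scored in 150–300 cells per strain and compared both overall and within matched starting counts.

**Diffusion.** We will compute the encounter time t = x²/(2D), where x is aggregate spacing and D is the diffusion coefficient relative to the mitochondrion. Diffusion alone will be judged unlikely if t greatly exceeds the observed clustering time.

**Placement.** Fission sites in the parent will be scaled from the aggregate edge (0) to the nearest tip or branch point (1) and tested against a uniform distribution.

**Interpretation.** We will infer a role for remodeling if the tubular mutants show both slower clustering and increased inheritance. Neither separates fission from fusion, and altered cristae may contribute to the effect of losing Mgm1.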